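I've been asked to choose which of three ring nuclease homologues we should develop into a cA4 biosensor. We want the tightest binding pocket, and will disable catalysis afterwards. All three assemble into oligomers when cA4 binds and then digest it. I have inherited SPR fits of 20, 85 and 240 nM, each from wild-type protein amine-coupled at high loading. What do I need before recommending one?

On a crowded chip, apparent dissociation can include ligand being cut by assembled neighbours. Roughly, KD,app = (koff + f × kcat)/kon, where f is the fraction of bound ligand in active oligomers. My apparent loser could therefore be the tightest binder, since even slow cleavage can swamp a small koff.

I'll reduce each homologue's surface density until its KD plateaus, check that a verified non-cleavable analogue matches at every density, and rank the plateaus. Errors could exceed my twelvefold spread, but that expectation rests on one protein, so I must measure all three.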